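Antithrombin binds only some of the sites where the cell-surface sugar heparan sulfate carries a 3-O-sulfate group. Deleting one enzyme that adds these groups can abolish binding while leaving most of them in place, so the cells wrongly appear free of the modification.

Standard software for finding repetitive DNA is selective too. It seeks scattered elements and short repeating units, and can overlook long tandem arrays while returning a believable total. Each tool sees part of a family and is taken to speak for all of it.

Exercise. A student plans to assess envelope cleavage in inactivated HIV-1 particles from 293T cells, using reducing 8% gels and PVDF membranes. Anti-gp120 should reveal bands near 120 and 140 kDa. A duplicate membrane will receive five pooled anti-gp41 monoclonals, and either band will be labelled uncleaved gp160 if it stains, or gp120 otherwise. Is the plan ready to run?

Solution. The plan identifies a band by its failure to react, yet a selective probe gives the same blank for an overlooked form as for an absent one. Free gp41 corresponds to the sites that antithrombin binds, and gp160 to the remaining sulfates or the tandem arrays. Here, however, the cause is unknown, and pooling antibodies is no protection. A cocktail can stain gp41 heavily yet miss gp160 near 140 kDa, inflating cleavage by that band's whole share.

The student should regard the upper band as probable precursor and add two tests. One is a blot with 2 µg/ml 2F5, against gp41's membrane-proximal external region, with the epitope verified and Env-free particles alongside. Faint specific staining confined to the upper band supports precursor, while a blank counts only if comparable control gp160 is detected. The other is complete PNGase F digestion, after which anti-gp120 should find gp120 near 60 kDa and any precursor near 90.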